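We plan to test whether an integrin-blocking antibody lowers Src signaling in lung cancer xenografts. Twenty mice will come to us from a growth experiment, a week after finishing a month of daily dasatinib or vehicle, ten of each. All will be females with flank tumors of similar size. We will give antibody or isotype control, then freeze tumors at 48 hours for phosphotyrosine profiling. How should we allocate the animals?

Best answer: Half your subjects will arrive with a long history of treatment aimed at the pathway you intend to measure. A week sounds ample for a drug cleared in hours, but that figure concerns plasma. It sets no deadline for a repeatedly dosed tissue to return to normal.

If the former dasatinib tumors start low, an excess of them in the antibody arm would mimic efficacy. Even evenly spread, they might have little signal left to lose and so dilute a real effect.

Breast cancer xenografts can retain reduced phosphorylation of Src family kinases, their substrates and other dasatinib targets for one to three weeks after a course lasting weeks. The evidence covers one regimen and the mechanism is unknown, so for your lung model it is grounds for checking. Neither regrowth nor unremarkable RNA data would show that the footprint had gone.

Randomize within each treatment history, making four groups of five, and base the main antibody comparison on the former vehicle mice. Normalize to immunoprecipitation supernatant medians so that a widespread decrease stays visible. Then compare the two isotype groups. Carryover should appear as jointly lower Src family, CDCP1, tensin and ephrin receptor phosphorylation in the former dasatinib mice. If it does, report their antibody response separately.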